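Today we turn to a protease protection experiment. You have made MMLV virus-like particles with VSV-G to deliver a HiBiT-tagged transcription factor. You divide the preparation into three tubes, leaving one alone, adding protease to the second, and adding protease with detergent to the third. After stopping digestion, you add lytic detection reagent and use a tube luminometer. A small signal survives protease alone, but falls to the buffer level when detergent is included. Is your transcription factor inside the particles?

You cannot tell yet, because particles with no tag at all might give you that very pattern. Untagged MMLV/VSV-G particles can generate light in the lytic assay. We do not know for certain which component is responsible, but suppose it is an internal protein. The membrane shields it, detergent exposes it, and it behaves just like packaged cargo. Buffer will never warn you of this, and neither will medium from untransfected cells, since both lack the particles.

So the essential addition is a second set of tubes, containing particles made with the same transcription factor minus its tag. Prepare about three independent batches alongside your tagged material, and concentrate them all alike. Before digestion, measure capsid by p30 ELISA so that you know what goes into each tube. Put every batch through all three treatments. Then read each undiluted and at tenfold and hundredfold dilutions, in one session with buffer and standards, keeping the reagent mix and incubation time the same.

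Now for the arithmetic. Take buffer off every value and stay within the linear range. For each treatment, specific signal is the tagged reading minus the untagged reading scaled to equal particles, or S = T − U × (Pt/Pu), where Pt and Pu are the tagged and untagged inputs. Always compare digested with digested.

Use the mean of your scaled controls for that subtraction, and their standard deviation for your decision. If S after protease exceeds three standard deviations, you have evidence of protected cargo, provided it disappears when detergent lets the protease in. Only then should you convert it with your standards. Otherwise, say that protected cargo was undetected above particle background.

Please remember that repeating the reading will not rescue a missing control, because background can be beautifully reproducible. And when a result only just passes, blot for the transcription factor itself.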